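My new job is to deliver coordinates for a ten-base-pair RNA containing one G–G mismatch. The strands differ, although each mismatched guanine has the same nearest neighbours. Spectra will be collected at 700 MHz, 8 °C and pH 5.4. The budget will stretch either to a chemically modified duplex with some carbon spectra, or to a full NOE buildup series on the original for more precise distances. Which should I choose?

With matching surroundings, any lopsided arrangement of these bases has a reversed counterpart of similar energy. A molecule with two such options can hop between them, and slow to intermediate hopping broadens resonances. Peaks then lose height for reasons unrelated to separation, a bias that more measurements will not average away.

In my duplex the options would be syn–anti and anti–syn. A buildup series could give a feeble H1′–H8 peak at every mixing time, and I might fit something near the anti distance of 3.7 Å to a contact that is really 2.5 Å in the syn state. I would deliver an anti–anti structure with reassuring error bars.

So I will buy the modified duplex. My working model is a Hoogsteen pair that swaps orientation, which accommodates weak NOEs and two upfield iminos. One imino peak would belong to the bonded anti state and one to the exposed syn state, with both residues contributing to each.

Putting N1-methylguanosine on one side should stop the swap, because the methyl is tolerated in the syn position. I will look for a C8 about 4 ppm downfield of the helical anti ones, backed by an H1′–H8 NOE approaching cytosine H5–H6. Widespread imino changes would warn me that I may have imposed a new structure. If the only substantial change is loss of the syn imino, I will calculate the two orientations separately.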